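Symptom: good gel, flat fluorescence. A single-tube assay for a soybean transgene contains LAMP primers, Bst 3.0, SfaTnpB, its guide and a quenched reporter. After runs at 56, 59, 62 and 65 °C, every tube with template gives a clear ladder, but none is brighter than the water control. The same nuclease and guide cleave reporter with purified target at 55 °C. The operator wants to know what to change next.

Run the assay cooler, even if the ladder disappears. One activated nuclease cuts many reporters, so detection needs less amplicon than a gel can show. Activity alone at 55 °C only sets a ceiling for the complete mix.

1. Test 42–54 °C in 2 °C steps with about 1,000 target copies and matched no-template controls. Score fluorescence above the control.
2. Give the nuclease a fixed amount of heat-inactivated amplicon alone, with primers, with polymerase and with both.
3. If these additions suppress cleavage, try primers at one third strength and dilute the polymerase and other LAMP reagents by about 30%. Keep 250 nM nuclease, 750 nM guide and 250 nM reporter.
4. Rescan with template diluted to a few copies per microlitre. Choose the temperature that consistently detects the least template in 40 minutes with negative controls, extending the range if an edge wins.
5. Check transgenic and conventional soybean extracts against qPCR, because cooling may allow mispriming.

Expect about 46–48 °C after adjustment. Evidence across primer sets is limited, so let your scan decide.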